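Dear colleague,

Dark Purkinje neurons are easily mistaken for uninfected ones. Yet when a vector that switches on fluorescence is diluted to suit the hippocampus, these cells can be infected and stay dark, probably because they need more copies. Likewise, a bacterial memory switch can seem unable to record a brief chemical pulse at the customary dose, though it records one at a higher dose. Settings borrowed from an easy case turn "less" into "none", which brings me to your plan.

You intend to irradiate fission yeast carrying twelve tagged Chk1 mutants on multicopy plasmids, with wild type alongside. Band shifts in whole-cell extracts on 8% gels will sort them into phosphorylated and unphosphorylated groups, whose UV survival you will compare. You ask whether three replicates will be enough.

Three replicates could repeat one misclassification. Wild type is your hippocampus, the case that the assay suits. With multiple copies, a smaller share of Chk1 shifts, and a weakly phosphorylated mutant may show nothing. If it survives well, you might wrongly decide that phosphorylation is dispensable. Those other cases need more input, whereas your limit lies in the readout.

A missing shift cannot assign a mutant to the negative group, even when wild type shifts beside it. Budget about 10 mg of extract per sample, untreated and irradiated, to immunoprecipitate each apparent negative and blot for phospho-S345 and the tag. Count any reproducible induced band as positive. Admit a negative to your analysis only with recovery comparable to a responding wild type, and blank S345A and empty-vector controls.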